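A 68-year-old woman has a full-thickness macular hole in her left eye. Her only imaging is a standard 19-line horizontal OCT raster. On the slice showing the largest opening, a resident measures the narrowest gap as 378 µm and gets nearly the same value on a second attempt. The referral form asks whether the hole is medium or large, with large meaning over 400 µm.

**Which group is more likely?**

It is probably large. Standard rasters read roughly 45 to 50 µm low, suggesting about 425 µm, although individual eyes vary widely. Report "378 µm, horizontal raster, probably large."

**Why would both attempts read low?**

Size means the narrowest gap in the widest meridian. That meridian is off-horizontal about three quarters of the time, so both attempts probably missed it.

**What would settle it?**

Because the correction has limited support, acquire about 24 radial sections centered on the hole, choose the widest, and measure its waist without adjustment.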